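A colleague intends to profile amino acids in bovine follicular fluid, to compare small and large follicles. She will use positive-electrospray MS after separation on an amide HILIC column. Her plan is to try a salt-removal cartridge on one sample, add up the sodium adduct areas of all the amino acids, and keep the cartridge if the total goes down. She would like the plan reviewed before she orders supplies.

These peaks form in a spray whose efficiency changes throughout the run. Sodium elutes as a band that supplies ions for adducts but also suppresses ionization, so an adduct's area is no simple measure of salt. In human plasma on an amide column, cation exchange reduces the sodium cluster more than tenfold, yet increases [M+2Na−H]⁺ for most amino acids that elute after sodium, probably through relief of suppression. Her total could therefore rise after a successful cleanup, and replacing that criterion is the main change needed.

Whether follicular fluid shows the same rise is not established. She should pool some fluid and make three preparations with the cartridge and three without, as follows.

1. Mix 100 µL of fluid with 300 µL of cold acetonitrile and centrifuge.
2. Condition a 30 mg Oasis MCX cartridge with methanol and water, load the supernatant and save what runs through.
3. Collect eluates of 500 µL of methanol and then 500 µL of 1:1 methanol:water, with 0.0125% ammonium hydroxide in both.
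4. Combine all three fractions, dry them and take up the residue in 100 µL of 90% acetonitrile. Dry and reconstitute the control supernatants in the same way.
5. Include an extraction blank to identify early plasticizer peaks from the cartridge.
6. Infuse labelled analytes after the column while running extract and solvent blank. Plot 100 × (extract signal / blank signal) − 100 against time for each protonated ion, reading negative values as suppression.
7. Check linearity before quantifying, because adduct responses can saturate. Five of eight spiked levels within ±15% of nominal is a workable rule.

In place of the total, she should report the sodium formate band at m/z 226.95 and separate absolute [M+H]⁺ and [M+2Na−H]⁺ areas for every target. A smaller band with stronger targets means she should use the cartridge, whichever way the adducts move. Without both, she should run the follicles with precipitation alone.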